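A pectin panel is meant to reveal whether an enzyme prefers methylated substrate. But commercial pectins also vary in length, and shorter ones are often cut faster, though that link is only correlational. A property that merely accompanies the one under test may thus create an apparent preference.

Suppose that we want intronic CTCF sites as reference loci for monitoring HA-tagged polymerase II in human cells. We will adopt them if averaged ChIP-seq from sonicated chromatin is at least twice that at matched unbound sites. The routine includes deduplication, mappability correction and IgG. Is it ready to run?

Again, the compared groups differ in more than one respect.

| Role | Pectin | ChIP-seq |
|---|---|---|
| Score | Cleavage rate | Read count |
| Claim | Methylation preference | Occupancy |
| Accompanying trait | Short chains | High DNA yield |

Input alone can rise two- to threefold at these sites, probably through accessibility, even with corrected mappability and flat IgG and controls. Loci with no extra polymerase could therefore qualify. Amend the plan as follows.

- Sequence matched input to similar depth, and profile both site classes.
- Divide ChIP/input at CTCF sites by ChIP/input at controls, and test for a departure from one.
- Treat a higher value as provisional. Exclude an input dip, then require the enrichment to disappear with the same antibody in untagged cells.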